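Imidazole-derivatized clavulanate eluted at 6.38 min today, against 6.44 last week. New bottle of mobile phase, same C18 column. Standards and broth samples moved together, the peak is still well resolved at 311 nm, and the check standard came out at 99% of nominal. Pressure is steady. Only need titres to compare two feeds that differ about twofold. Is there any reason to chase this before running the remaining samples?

No, carry on with the remaining samples. A shift of 0.06 min is about 1%, which is ordinary for a new bottle of mobile phase, since a slight difference in organic content, pH or room temperature will do it. Standards and samples moved together, the peak is resolved and the check standard is at 99%, so nothing here threatens a twofold comparison.

Just make sure the integration window still catches the peak, and quantify against today's standards. Interleave samples from the two feeds, and repeat the check standard every ten or so injections and at the end. I'd only stop if retention kept moving in one direction, the peak began merging with a neighbour, or the check fell outside your usual limit, typically 5%.

Clavulanate degrading in the waiting broths is a bigger source of error, so keep them cold, thaw them in small batches and give everything the same derivatization time.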